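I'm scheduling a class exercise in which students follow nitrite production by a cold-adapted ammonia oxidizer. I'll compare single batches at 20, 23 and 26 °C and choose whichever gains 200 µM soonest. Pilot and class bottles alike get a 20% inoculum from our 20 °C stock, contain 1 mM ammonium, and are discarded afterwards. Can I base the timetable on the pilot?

You are picking a temperature from a few generations of growth, which can mislead when a lineage must go on living there. Such an organism may start quickly in the warmth and fade over later transfers, probably through accumulated damage. That is why a true optimum needs stable rates over at least three passages.

Your class bottles, however, all begin from the stock and are never transferred. The winning temperature may well be unsustainable, but any slowing within the first batch is already included in the pilot's timing. Go ahead with one round of triplicates, measure nitrite on day zero and about twice weekly, and build the timetable around the quickest treatment.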